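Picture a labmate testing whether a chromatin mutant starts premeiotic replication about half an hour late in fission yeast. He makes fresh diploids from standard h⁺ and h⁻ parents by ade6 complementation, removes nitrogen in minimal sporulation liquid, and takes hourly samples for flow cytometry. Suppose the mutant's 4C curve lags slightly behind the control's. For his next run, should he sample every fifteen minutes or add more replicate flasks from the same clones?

Closer sampling suits a half-hour lag, but he should change the strains first. Even fresh, wild-type ade6 diploids can include cells that mate, fail to express both mating types, or respond asynchronously. The first two probably reflect mat1 instability. If his clones contain different shares of these cells, their curves might separate without any change in replication timing. How often that misleads is unknown, but neither extra time points nor extra flasks of the same clones would rule it out.

He should rebuild both genotypes from nonswitching H1Δ17 P and M parents, with a different antibiotic marker linked to each mat1 allele. After mating them on malt extract, he should streak the next day onto yeast extract with both antibiotics and pick several double-resistant clones. Both features belong in the design, since selection may account for some of the improved uniformity.

This does not ensure synchrony, so he still needs parallel controls, clump exclusion and microscopy to confirm meiosis. He should then sample every fifteen minutes and claim a delay only if it exceeds the variation among independent clones.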